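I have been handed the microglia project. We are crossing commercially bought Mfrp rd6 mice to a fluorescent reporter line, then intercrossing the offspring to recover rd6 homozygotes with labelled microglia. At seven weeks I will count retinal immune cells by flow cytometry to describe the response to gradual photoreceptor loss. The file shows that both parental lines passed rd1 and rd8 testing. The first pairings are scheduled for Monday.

The only Pde6b result in this file is for rd1, which covers exon 7. That tells me nothing about rd10 in exon 13, an allele that has been found in bought rd6 mice. I cannot say how often that happens, so I need to test ours.

The intercross could bring two carriers together. About a quarter of their pups would be rd10 homozygotes, with the outer nuclear layer gone by six weeks. Once I dissociate those retinas, I will have no anatomy to warn me, and I could attribute the aftermath of rapid degeneration to MFRP loss.

Before Monday, I will amplify exon 13 from every founder of both lines and Sanger sequence c.1678C>T. I will keep animals with only C on the coding strand, replace any showing a T peak, and archive the DNA.

I will also book optical coherence tomography at four and six weeks for the first intercross litters. If some have detached or severely thinned retinas, I will suspect a mutation outside my panel and investigate before running the cytometer.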